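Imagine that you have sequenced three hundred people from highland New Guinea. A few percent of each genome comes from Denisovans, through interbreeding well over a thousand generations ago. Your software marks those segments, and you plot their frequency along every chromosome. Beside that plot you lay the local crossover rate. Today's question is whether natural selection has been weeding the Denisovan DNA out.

If it has, more should survive where crossovers free neutral DNA from harmful neighbors. You would predict a positive correlation.

But what else do crossovers do? They shorten segments, and software overlooks short segments. Sequence another thousand people and it overlooks the same ones. So your correlation can come out negative with one program or probability cutoff, and positive with another. Even the frequency plots will match only loosely over tens or hundreds of kilobases. Close agreement takes several megabases.

Here is what you do. Build maps with several programs, using both average posteriors and hard cutoffs. Interpolate them, and recombination, onto one regular grid. Apply the maximal overlap Haar wavelet transform, which separates the scales that ordinary windows jumble together. At each scale, correlate map against map. That is the crucial step, because it tells you your resolution. Only then correlate against recombination, weighting chromosomes by length and dropping each in turn for jackknife errors.

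Claim selection only where the versions concur. Could a negative fine-scale value be real? Yes, we lack ground truth, but suspect detection first.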